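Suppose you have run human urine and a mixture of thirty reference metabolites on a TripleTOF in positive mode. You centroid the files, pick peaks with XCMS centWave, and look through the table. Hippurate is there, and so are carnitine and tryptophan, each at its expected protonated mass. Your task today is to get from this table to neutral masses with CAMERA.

Ask yourself how CAMERA could know that an ion is protonated. It needs a partner, such as a sodium adduct 21.982 higher. Did you look for those?

Unless told otherwise, centWave throws away traces that lack three scans at intensity 100 or above. On this instrument, that can mean most partners, although most protonated ions survive. This prefilter runs before the signal-to-noise test, so relaxing that test won't rescue them.

So write down your standards' co-eluting adducts and fragments from the raw data, especially near the start of the run. Set `prefilter = c(0, 0)`, with `ppm = 15`, `snthresh = 6`, `mzdiff = 0.01`, `noise = 0` and your own peak widths. Your feature count may more than double. Become stricter only while your written list stays intact.

Group by retention time using `groupFWHM`. Be gentle with `groupCorr`, because real adducts can have different shapes. Then count correct masses, keeping leftovers as tentative [M+H]+. This advice rests on limited experience, so try the filter both on and off yourselves.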